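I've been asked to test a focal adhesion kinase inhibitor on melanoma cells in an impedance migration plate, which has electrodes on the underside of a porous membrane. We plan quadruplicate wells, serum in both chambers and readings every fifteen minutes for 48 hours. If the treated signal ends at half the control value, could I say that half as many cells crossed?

What bothers me is that the detector samples one location. When a treatment shifts material out of the sampled place, relocation reads as loss, however good the replicates are. Worm biochemists meet this when they spin debris out of an extract: a protein that sediments more in a mutant looks depleted, although the animals contain just as much.

My electrodes see only the equivalent of that cleared extract, namely cells still gripping the membrane. An inhibitor of adhesion signalling could loosen them, and even reduced spreading would lower the signal. I might credit the drug with halving passage when it had only weakened attachment.

In long transwell assays, cells can cross and then fall into the lower chamber. I don't know how much these cells do so, and I need that count before making the claim. I'll run matched conventional inserts for 48 hours, count the undersides and viable floaters, and fix and count the floors, scaling each surface by its area. Fewer underside cells with an unchanged total would suggest weaker anchoring. A halved total would support reduced crossing, provided that survival and division are comparable.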